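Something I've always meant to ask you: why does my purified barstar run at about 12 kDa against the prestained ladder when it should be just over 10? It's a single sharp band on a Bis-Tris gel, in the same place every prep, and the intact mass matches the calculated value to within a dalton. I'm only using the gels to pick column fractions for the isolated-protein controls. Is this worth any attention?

No, it isn't worth any attention. An intact mass within a dalton tells you that you have the right protein, and a single sharp band in the same place every prep is just what you want.

Gel mobility gives only an approximate size. Small proteins often run a kilodalton or two off because SDS binding depends on sequence, and acidic ones such as barstar tend to run a little slowly. Prestained markers are approximate too, since the dye changes their mobility and their apparent sizes vary with the buffer system.

Note that barstar runs at about 12 kDa with that ladder and carry on picking fractions as you are.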